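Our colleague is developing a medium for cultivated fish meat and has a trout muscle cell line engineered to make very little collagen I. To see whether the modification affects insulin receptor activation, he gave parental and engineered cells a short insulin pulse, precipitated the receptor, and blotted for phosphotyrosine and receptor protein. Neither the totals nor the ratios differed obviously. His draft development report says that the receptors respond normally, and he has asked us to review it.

Most people would begin by repeating the blots to tighten the error bars. That would sharpen the estimate of net phosphorylation while leaving its meaning unresolved. Added insulin binds receptors on the outside of the cell, but precipitation gathers them from every compartment. Removing a matrix protein can redistribute a constant amount of receptor, and an opposite change in activation can then cancel out in the ratio.

The essential addition is a measurement of the starting surface pool. We recommend the following repeat.

1. Seed both lines for vehicle treatment, insulin treatment and surface labeling, all with the same insulin-free preincubation. Give the labeling dishes no insulin, which could cause internalization.
2. From the treated dishes, calculate phosphotyrosine over precipitated receptor and subtract any vehicle signal. Call this R.
3. Expose the intact labeling cultures to a biotin reagent that cannot cross membranes. Quench it, lyse the cells, save some input, and collect the labeled proteins on streptavidin beads.
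4. Using antibodies validated in trout, measure captured receptor over a surface loading control to get S. Measure receptor in equally loaded inputs to get T.
5. Check that capture requires biotin, that it excludes cytosolic proteins, and that the loading control is equal between lines.
6. Divide R, S and T by their parental values from that day. Work out R × T/S for each replicate before taking the mean. With equal totals, R/S suffices.

The revised report should place R and S next to the corrected value. That value presumes that phosphorylation is proportional to the initial surface pool, and its support comes from limited work on a different receptor. These cells might shift in either direction or not at all.

For decisions about the medium, he should also measure growth across insulin doses, because cellular output need not follow activation per surface receptor. For now, his sentence should say that no change in net phosphorylation was detected.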